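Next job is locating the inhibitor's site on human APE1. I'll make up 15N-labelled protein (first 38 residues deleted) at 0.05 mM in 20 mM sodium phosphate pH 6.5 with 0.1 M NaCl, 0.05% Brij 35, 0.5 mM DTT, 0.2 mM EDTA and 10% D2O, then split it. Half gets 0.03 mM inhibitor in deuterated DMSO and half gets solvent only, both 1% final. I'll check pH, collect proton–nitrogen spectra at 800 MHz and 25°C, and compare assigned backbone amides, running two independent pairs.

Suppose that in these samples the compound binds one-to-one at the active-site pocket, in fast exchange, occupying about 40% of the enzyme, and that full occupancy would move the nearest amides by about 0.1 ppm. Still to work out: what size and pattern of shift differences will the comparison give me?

Let's start with what an amide peak reports, which is its local electronic environment. In fast exchange we see one peak at the population-weighted average of the free and bound positions, so 40% occupancy times 0.1 ppm gives 0.04 ppm. The amounts are consistent: 20 µM complex leaves 30 µM free protein and 10 µM unbound inhibitor, implying an apparent dissociation constant near 15 µM.

What else could move or hide those peaks? Brij 35 is at roughly 0.4 mM, above its micelle concentration, so it might touch the protein or take up compound. But it is a mild nonionic detergent, present equally in both halves, so its own shifts cancel. To spoil the comparison it would have to disrupt the pocket or strip out the inhibitor, and our 40% occupancy already applies with detergent present.

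We could also get shifts from a solvent or pH mismatch, especially near active-site histidines at pH 6.5. However, we have split one preparation, matched the DMSO and checked the pH, and 30 µM compound can hardly move 20 mM phosphate. If nothing bound, we would expect the spectra to overlay to roughly 0.005 ppm for well-resolved peaks.

Could our signal be too small to see? On the proton axis, 0.04 ppm is 32 Hz at 800 MHz. That is roughly a linewidth for this 31 kDa protein, and we can locate peak centres much more finely, provided we collect enough scans at 50 µM.

So we should see shifts of up to about 0.04 ppm at the nearest amides, roughly 0.01 to 0.02 ppm at their neighbours, and little change elsewhere. Each affected peak should move without splitting, in the same direction in both pairs. The residues will be scattered along the sequence but cluster around the active-site pocket on the structure.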